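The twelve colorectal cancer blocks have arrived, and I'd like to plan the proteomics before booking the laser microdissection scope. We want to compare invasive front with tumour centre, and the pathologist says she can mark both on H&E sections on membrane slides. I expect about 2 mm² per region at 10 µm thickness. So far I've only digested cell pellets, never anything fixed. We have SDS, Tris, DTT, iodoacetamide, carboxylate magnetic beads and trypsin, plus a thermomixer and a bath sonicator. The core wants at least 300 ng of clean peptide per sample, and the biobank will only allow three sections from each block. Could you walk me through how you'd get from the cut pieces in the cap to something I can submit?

I'd use heated SDS extraction followed by SP3 on your beads. Expect very roughly 1 µg of peptide from 2 mm², but H&E can reduce recovery substantially, so first try matched stained and unstained pieces of spare tissue.

1. Ask for light staining and no coverslip. Collect each region from one section, keeping two in reserve. If 2 mm² is your total across all three, pool them.
2. Add 20 µL of 2% SDS in 100 mM Tris, pH 8.5, to the cap and spin into the low-binding tube. Repeat, then check the cap under magnification.
3. Heat tightly capped at 95 °C for 90 minutes to reverse crosslinks, spinning down condensation periodically. Bath sonicate for 10 minutes before and after, then spin out the membrane.
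4. Add 50 µg of washed beads to the supernatant, then acetonitrile to 75%. Mix for 15 minutes and wash three times on a magnet with 180 µL of 80% ethanol.
5. Resuspend the beads in 25 µL of 50 mM Tris, pH 8. Reduce with 10 mM DTT for 30 minutes at 56 °C. Cool and alkylate with 20 mM iodoacetamide for 30 minutes in the dark. Keep this step after the washes, because doing it in H&E lysate can cost most of your peptide, probably through interference from eosin.
6. Add 100 ng of trypsin and digest overnight at 37 °C.
7. Collect the digest and one water rinse, acidify to 0.5% TFA, and desalt on a C18 tip unless the core does this. Dry and redissolve in 12 µL of 0.1% formic acid.
8. Ask the core to quantify a small aliquot, since standard peptide assays can consume most of your sample.

If the stained pilot falls short, pool sections, use haematoxylin alone, or mark one H&E as a guide for cutting two dewaxed, unstained neighbours. Settle this before the biobank cuts anything.

Process each patient's front and centre together, include a blank membrane piece, and agree how much stroma to include, because it could dominate your comparison.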